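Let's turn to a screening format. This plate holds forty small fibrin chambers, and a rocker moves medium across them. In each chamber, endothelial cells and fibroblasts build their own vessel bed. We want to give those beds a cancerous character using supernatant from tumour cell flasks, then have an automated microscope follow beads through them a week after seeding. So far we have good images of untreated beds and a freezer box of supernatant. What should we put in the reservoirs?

From day two, give one part supernatant to two parts fresh medium. You'd get brighter tumour markers with half or more, but the vessels keep sprouting and widening, and you can't count on flow. So let dextran passage through these chambers decide your dose. Do check, because one-third is a rough guide from a single cancer line.

That dose works with added VEGF and FGF dropped after the first day, so start there, controls included. Some labs get open, untreated networks without dropping them, so try both schedules, with and without supernatant.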